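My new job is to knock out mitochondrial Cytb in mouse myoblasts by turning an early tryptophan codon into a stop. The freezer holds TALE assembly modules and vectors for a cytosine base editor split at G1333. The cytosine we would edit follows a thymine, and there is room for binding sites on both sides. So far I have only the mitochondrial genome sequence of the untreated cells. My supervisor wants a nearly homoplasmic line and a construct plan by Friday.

The decision that matters most is which TALE gets which deaminase half, so I will work out the strands first. Cytb has its coding sequence on the light strand. A tryptophan codon becomes a stop through editing of the noncoding strand, which puts my cytosine on the heavy strand.

My instinct would be to put the C-terminal half on the TALE for that same strand, but that is backwards. Orientation affects which strand is edited, probably through the way the assembled enzyme faces the DNA, and I could end up discarding a good site. G1333-C goes on the light-strand TALE, and G1333-N goes on the heavy-strand TALE.

I will design two TALEs per side, giving spacers of 14–20 base pairs with my cytosine near the middle and few other editable ones. From the N terminus, each monomer will have a mitochondrial targeting signal, the TALE, its deaminase half and a uracil glycosylase inhibitor.

Because the rule rests on one mouse cell line, I will run the reciprocal alongside and sequence sorted cells after a week. In the better orientation, I will then compare all four TALE pairings by whole mitochondrial genome sequencing, marking down any with off-target sites above 5% heteroplasmy.

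The most active pair may well be the least precise. For each pair, I will divide the mean cytosine-to-thymine frequency at non-target positions by the untreated value. If that ratio is high, I will reduce expression by inserting a hammerhead ribozyme between the stop codon and polyadenylation signal, joining the monomers with T2A, or both. Either should bring it close to background, and the combination can reach it. A plasmid carrying both halves may need the inhibitor DddIA expressed in the cloning bacteria.

Finally, I will remeasure on-target editing, since it may drop too. A good pair edits roughly half the genomes in one round, so I will budget about four rounds.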